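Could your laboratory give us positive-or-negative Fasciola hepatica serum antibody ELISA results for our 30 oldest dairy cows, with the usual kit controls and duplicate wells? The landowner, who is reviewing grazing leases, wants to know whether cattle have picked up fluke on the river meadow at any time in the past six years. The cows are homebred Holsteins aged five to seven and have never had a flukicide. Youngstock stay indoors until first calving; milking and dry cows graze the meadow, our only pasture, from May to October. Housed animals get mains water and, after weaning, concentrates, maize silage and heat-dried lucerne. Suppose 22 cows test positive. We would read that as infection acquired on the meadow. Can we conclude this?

Let's start with what a positive well contains, which is antibody that binds fluke antigen, and ask how a cow could have come by it. Colostrum is one route, but maternal antibody disappears within months, and these cows are at least five. Infection before birth is far too rare to explain 22 of 30.

Could the antibody be against something else? Rumen fluke likes the same wet ground, and duplicate wells wouldn't reveal a cross-reaction. That depends on the antigen, though, and we can choose a Fasciola-specific one. Even at only 90% specificity, we'd expect about three false positives among 30 uninfected cows, nowhere near 22.

So they would have swallowed fluke cysts, but where? They're homebred, which rules out another farm. Cysts can come indoors on fresh grass or poorly dried hay, but they get neither. Maize is an unlikely carrier and is ensiled, heat drying kills cysts on lucerne, and concentrates and mains water offer no credible route. Nor can cows infect each other directly, because the parasite must pass through a snail. That leaves their only pasture.

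Now, the timing could be awkward. Untreated infections and their antibodies can persist, so a positive doesn't date the infection. Could a seven-year-old have caught it more than six years ago? Well, she stayed indoors until first calving, at around two, so she has been grazing for only about five years, and under six even if she's nearly eight. All their grazing falls inside the landowner's window. It doesn't matter whether the flukes are still alive, either, since past infection answers the question.

So yes, go ahead with the 30 sera as planned. If 22 test positive, you can reasonably conclude that cattle picked up liver fluke on the meadow within the past six years.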